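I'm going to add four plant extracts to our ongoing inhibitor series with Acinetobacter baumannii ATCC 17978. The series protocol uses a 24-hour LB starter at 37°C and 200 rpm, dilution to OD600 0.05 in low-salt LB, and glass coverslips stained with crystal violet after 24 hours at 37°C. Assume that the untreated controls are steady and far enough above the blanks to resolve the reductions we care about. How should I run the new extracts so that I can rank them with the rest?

Keep growing the starters exactly as the series protocol says, at 200 rpm, with the same medium, vessel, volume and age. Your ranking depends on all the extracts being tested under one starter condition.

Shaking becomes a drawback when the untreated biofilm is too thin to work with, since static starters of A. baumannii give much more on glass at 24 hours, even from an identical starting OD. It also causes trouble if results from shaken and static starters are compared with each other. Your controls already give enough signal, and the whole series uses shaken starters. Switching would cost you comparability for extra biomass that you do not need, and no additional trial is called for.

Dilute to OD600 0.05 as usual, and set up the four extracts, solvent controls and blanks together. Stain and read them at 24 hours with your existing procedure and number of replicates. Express each blank-corrected result as a percentage of its same-day control, and add the four extracts to the ranking.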